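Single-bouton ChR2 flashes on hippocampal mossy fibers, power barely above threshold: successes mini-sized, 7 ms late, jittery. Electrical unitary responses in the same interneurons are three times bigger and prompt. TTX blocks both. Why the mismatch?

Most likely, threshold light depolarises the bouton slowly, reducing calcium entry and releasing about one quantum, whereas electrical stimulation delivers a full spike. TTX sensitivity proves neither normal release nor a shared input. This effect may not hold at every synapse, so check yours.

1. Keep pulses brief and raise the power stepwise. Measure unitary size at the lowest power where success amplitude and failures have plateaued and timing is tight. Early growth needn't mean added boutons, but a step after the plateau is suspicious. Isolate with a small spot, checking that responses vanish about one spot diameter off the fiber.
2. Move the spot along the same axon, away from the terminal. Prompt but still mini-sized successes suggest a genuine single-site connection, common onto interneurons.
3. Electrical stimulation may recruit several fibers. Lower its intensity, looking for amplitude steps, and apply 1 µM DCG-IV. Weak suppression suggests contamination by CA3 collaterals.

Compare amplitudes excluding failures. If ambiguity remains, use paired bouton and interneuron recordings.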